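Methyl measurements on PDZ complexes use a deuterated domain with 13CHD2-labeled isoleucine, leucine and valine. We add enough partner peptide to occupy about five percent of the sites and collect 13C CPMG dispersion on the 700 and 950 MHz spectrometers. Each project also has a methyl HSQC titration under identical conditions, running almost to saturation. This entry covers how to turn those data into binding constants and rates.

Take the occupancy from the titration, and let bound methyls have their own R2. As with amides, exchange among bound conformations can greatly speed relaxation. An equal-R2 fit then underestimates occupancy and may overestimate Kd tenfold, despite correct shifts.

1. Look for pocket methyls that remain faint near saturation. Broadening beyond that from residual free-bound exchange points to motion within the complex.
2. Fit the titration for Kd, because it supplies an independent population. From total site and ligand concentrations, fix pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.
3. Run a two-field Bloch-McConnell fit with a global kex and one |Δω| in ppm per methyl. Float both R2 values per methyl and field, so that hidden exchange has somewhere to go.
4. Compute koff = (1 − pB)kex and kon = koff/Kd. Vary Kd and concentrations within their errors, because the fit now depends on them.
5. Run the equal-R2 fit too, and report both off-rates. The bias has been little studied, so compare that fit's Kd with the titration yourself.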